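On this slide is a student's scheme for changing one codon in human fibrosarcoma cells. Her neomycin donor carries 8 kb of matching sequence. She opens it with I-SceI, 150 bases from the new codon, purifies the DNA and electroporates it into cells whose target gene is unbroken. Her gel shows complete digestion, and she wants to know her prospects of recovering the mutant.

Notice that her donor already has free ends before it enters a cell. Ends help recombination, but making them this early can reduce stable colonies about threefold and leave her with no targeted clones. She should introduce the intact circle alongside a nuclear I-SceI expression plasmid, so cleavage follows entry. Those 150 bases matter too, since a codon that near the break will probably be lost. Roughly a kilobase, still within the homology, is safer. This may not hold for every locus or protocol, so she should compare both preparations with total DNA matched.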